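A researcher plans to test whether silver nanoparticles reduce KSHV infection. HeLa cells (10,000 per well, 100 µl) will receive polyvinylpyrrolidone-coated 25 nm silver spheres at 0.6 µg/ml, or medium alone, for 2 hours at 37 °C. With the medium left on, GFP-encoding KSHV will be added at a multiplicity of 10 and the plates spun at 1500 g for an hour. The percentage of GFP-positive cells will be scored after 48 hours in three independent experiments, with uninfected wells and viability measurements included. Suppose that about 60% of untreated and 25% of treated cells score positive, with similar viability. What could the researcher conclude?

The nanoparticles reduce KSHV infection of HeLa cells under these conditions, lowering the infected fraction by about 58% without evident toxicity.

Silver can quench fluorescence, but only within roughly 10 nm of its surface. Even if the cells took up the whole 60 ng dose, the particles would occupy well under 0.1% of their volume, mostly in vesicles, leaving nearly all the GFP out of range. So little silver would also absorb too little light to make over half the infected cells appear negative. Similar viability argues against cell death as the explanation. Because particles and virus were present together, the effect could be on the virions, the cells or both.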